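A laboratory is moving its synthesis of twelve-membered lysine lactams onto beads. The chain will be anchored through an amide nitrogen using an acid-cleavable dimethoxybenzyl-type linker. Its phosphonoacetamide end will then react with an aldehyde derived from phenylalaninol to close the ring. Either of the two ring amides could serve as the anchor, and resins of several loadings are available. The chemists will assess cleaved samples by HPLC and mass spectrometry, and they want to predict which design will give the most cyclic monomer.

The design follows from what happens to each aldehyde.

1. It can meet its own phosphonate, react with another chain, or remain unchanged. These fates produce monomer, dimer and uncyclized material.
2. Its closure rate is roughly the fraction of chains suitably folded multiplied by the rate of attack within that fold.
3. The linker acts like a 2,4-dimethoxybenzyl (Dmb) substituent. On either amide it may increase the folded fraction, which makes the central position tempting.
4. The central nitrogen, however, is bonded to the aldehyde's α-carbon. Bulk there probably drives the attack rate so low that folding cannot compensate, and closure can fail completely.
5. The substituent therefore belongs on the lysine ε-nitrogen. Attach that amine to the aldehyde linker by reductive amination, then phosphonoacetylate it before completing and closing the chain.
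6. Neighboring chains still compete. Lower loading may help, but expect something like one dimer for every one or two monomers. If that is unacceptable, use ε-Dmb in solution at about 5 mM.

The steric argument is inferred from limited solution chemistry, so cleave and analyze a small resin sample before committing the batch.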